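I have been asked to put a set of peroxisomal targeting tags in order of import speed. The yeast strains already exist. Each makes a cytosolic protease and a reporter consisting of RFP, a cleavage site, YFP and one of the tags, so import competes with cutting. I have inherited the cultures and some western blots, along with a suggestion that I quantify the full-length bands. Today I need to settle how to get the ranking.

I should rank these by imaging where RFP ends up. Peroxisomes import folded complexes, so protease probably accompanies the reporter and keeps cutting, which would flatten differences on blots. That entry is unproven, but imported RFP stays inside either way. At matched protease levels, I will outline peroxisomes with YFP and measure B, the background-subtracted ratio of mean peroxisomal to cytosolic RFP brightness. The imported fraction is f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085 in glucose. Higher f means faster import, and f well above the blot's intact fraction would suggest cutting inside.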